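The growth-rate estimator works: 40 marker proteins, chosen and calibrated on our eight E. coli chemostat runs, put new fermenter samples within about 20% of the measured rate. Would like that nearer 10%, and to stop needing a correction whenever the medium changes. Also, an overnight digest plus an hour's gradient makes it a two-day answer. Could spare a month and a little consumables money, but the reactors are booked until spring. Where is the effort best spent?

I'd spend the month reselecting markers for stability across media, which could improve both accuracy and transfer. Forty chosen from eight runs probably include some that track the medium or noise.

Screen them against your fermenter data and all suitable public steady-state E. coli proteomes, since one dataset's slopes can mislead even in sign. Fit log abundance against growth rate separately in each, average slopes with weights of 1/SE², and favour strong markers whose signs agree. Then grow triplicate exponential flasks in five or six media, keep the 10 to 20 most consistent markers, and calibrate on the ratio of rising to falling proteins. Hold out each medium in turn, repeating selection inside each fold. Check your reference rates first, since their error could hide a 10% result.

Use the last week to try a one-to-two-hour trypsin/Lys-C digest and a 15-minute targeted run on split samples, for same-day answers. Freeze spare lysate for recalibration, and validate slow, nutrient-limited growth in spring.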